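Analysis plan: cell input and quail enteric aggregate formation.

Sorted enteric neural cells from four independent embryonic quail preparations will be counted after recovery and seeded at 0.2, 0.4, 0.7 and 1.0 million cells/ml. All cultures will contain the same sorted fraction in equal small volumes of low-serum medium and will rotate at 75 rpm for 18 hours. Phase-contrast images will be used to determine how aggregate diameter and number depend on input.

We expect similar diameters at 0.2 and 0.4 million cells/ml, then falling diameters and disproportionately rising counts. Assuming constant size or collision-driven enlargement would underestimate number. Because prior evidence is narrow, and only qualitative for counts, we will estimate the threshold and magnitude ourselves.

A pilot will set magnification at the highest density, beginning with 20×, and field number at the lowest, targeting at least 50 aggregates. Totals will come from fully tiled samples. Inclusion criteria will be fixed in advance, with small and loose clusters reported separately, since omitting them could mask a decline.

Density will be a categorical factor and preparation a block, because a single slope would blur a plateau followed by a fall.

Given negligible proliferation and equal packing, count ratios will be compared with N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³), where N is number, C is density, f is the fraction incorporated and d is diameter. Shrinkage without a more than proportional increase in number will prompt checks for cell death and incomplete incorporation.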